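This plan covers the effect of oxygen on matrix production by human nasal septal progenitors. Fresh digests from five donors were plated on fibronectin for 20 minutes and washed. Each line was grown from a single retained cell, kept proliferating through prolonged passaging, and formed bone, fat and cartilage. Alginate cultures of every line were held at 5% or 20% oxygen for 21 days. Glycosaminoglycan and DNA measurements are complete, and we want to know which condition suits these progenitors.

The progenitor label would be doubtful if it rested on attachment and cultured surface markers alone. Around half of a fresh septal digest can bind fibronectin, and standard markers rise in culture irrespective of selection. These lines, however, are clones with demonstrated sustained proliferation and differentiation. Their identity has independent support, and the ordinary paired analysis will proceed.

1. Divide glycosaminoglycan by DNA for each culture, and average technical replicates within each line and oxygen level.
2. Calculate the log ratio of the 5% value to the 20% value for each line.
3. Average these log ratios within each donor, since clones from one person are not independent.
4. Calculate the mean of the five donor values and its 95% confidence interval, using a t distribution with four degrees of freedom. Back-transform to report a fold change.

Unattached and unsorted controls are unnecessary for this question, because each clone serves as its own control. Results with septal cells vary across laboratories, so we will plot every donor to check consistency. Conclusions will apply to the cloned lines only.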